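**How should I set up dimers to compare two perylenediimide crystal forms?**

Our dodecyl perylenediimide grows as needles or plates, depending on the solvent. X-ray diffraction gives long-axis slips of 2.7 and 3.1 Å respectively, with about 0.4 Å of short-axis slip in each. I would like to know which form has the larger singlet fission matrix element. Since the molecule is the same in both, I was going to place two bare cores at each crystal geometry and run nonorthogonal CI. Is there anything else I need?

**Best answer:** Put the chains back and look at both dimers first. Your slips tend to place chain hydrogens over the neighbouring π core, where they can alter the coupling as much as twofold with almost no effect on excitation energies. Using the same molecule doesn't make the error cancel. The contact can strengthen one packing's coupling and weaken the other's, swapping your needles and plates.

Cut beyond the contacting atoms, leaving ethyl at minimum, and preserve the crystal geometry, including the direction of the chain. Methyl misses the contact too, so matching hydrogen and methyl results would prove nothing.

After mixing both charge-transfer configurations separately into the initial singlet (i) and final triplet pair (f), calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) from their Hamiltonian and overlap elements. Do this for both exciton combinations.

Ethyl is only lightly validated, so compare it with full dodecyl in each form at a level you can afford, and add carbons if the couplings differ. Unless the gap between forms clearly exceeds the leftover error, report the order as unresolved.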